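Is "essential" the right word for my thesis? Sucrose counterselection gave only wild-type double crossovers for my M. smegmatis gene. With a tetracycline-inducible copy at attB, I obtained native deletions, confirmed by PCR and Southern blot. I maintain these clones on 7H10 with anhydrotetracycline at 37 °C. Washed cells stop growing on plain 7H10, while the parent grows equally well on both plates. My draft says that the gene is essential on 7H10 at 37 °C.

Keep your sentence, and support it with a figure showing the deleted clones beside their parent, with and without inducer. Add the crossover counts and the PCR and blot results, and state the inducer concentration and incubation time.

Doubt about such claims arises when the whole argument is that deletions appeared only after a second copy was supplied. That copy might merely help mutants arise, compete with wild-type cells or get through sucrose selection. In that situation, you would try exchanging it for an empty vector, because nobody would yet have seen how the cells manage without the gene product.

Your plain 7H10 plates already show this. The only intact copy depends on anhydrotetracycline, and an established clone stops growing when you withdraw it. No recombination has to happen on those plates, there are no wild-type competitors, and there is no sucrose. Difficulty in isolating a mutant therefore cannot explain the arrest, and the parent shows that the medium is fine. You don't need a vector exchange to make the claim as you have worded it.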